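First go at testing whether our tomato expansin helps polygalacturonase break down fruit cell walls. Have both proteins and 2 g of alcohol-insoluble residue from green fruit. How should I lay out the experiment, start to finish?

I'd run a time course comparing buffer, expansin alone, polygalacturonase (PG) alone and both together, measuring the uronic acid released. Green fruit pectin is heavily methylesterified and a poor PG substrate, so de-esterify some residue first.

- Prepare the walls. Treat 500 mg with 0.1 M sodium carbonate overnight at 4 °C, neutralise with acetic acid and add ethanol to 80% to retain the pectin. Wash in assay buffer until little more uronic acid comes off, and check how much remains in the solid. Pectin methylesterase is a gentler alternative if losses are large.

- Find a limiting PG dose. Use 5 mg of residue in 1 mL of 50 mM sodium acetate, pH 4.5, rotating at 30 °C. Include about 150 mM NaCl for tomato PG. Try threefold dilutions and choose one giving 20 to 30% of maximum release in two hours, since excess PG hides any help.

- Run the four treatments in triplicate. Start with 20 µg/mL expansin, added 30 minutes before PG. Include a fifth treatment of PG plus BSA at the same concentration, because extra protein alone can stabilise a dilute enzyme. Separate tubes for 0, 0.5, 2 and 6 hours will use 300 mg.

- Stop and measure. Spin, remove the supernatant promptly and boil it for five minutes. Don't boil the walls, as that releases pectin. Measure uronic acids with m-hydroxybiphenyl against galacturonic acid standards, and reducing ends with 2-cyanoacetamide to follow cleavage.

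- Compare the results. After subtracting the buffer blank, the combination should exceed both the sum of the single treatments and PG plus BSA. Repeat the best time point on three days and test the interaction by two-way ANOVA, blocking by day.

If you see no enhancement, try 5 to 100 µg/mL expansin and untreated residue, and confirm that the expansin is active, ideally by wall extension. Also repeat the comparison at pH 4 and 5.5, since an enzyme's best pH need not be where expansin helps most, though whether this matters for PG is uncertain. Keep the supernatants frozen, because size-exclusion chromatography may reveal smaller pectin even when total release is unchanged.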